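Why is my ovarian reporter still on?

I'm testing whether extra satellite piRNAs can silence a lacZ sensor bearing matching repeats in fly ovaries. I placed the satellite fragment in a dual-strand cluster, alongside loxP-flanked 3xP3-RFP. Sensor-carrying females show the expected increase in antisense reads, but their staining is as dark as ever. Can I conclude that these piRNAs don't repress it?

Best answer: Take out RFP and stain again first. A strong promoter within a cluster may give you plentiful reads from inactive RNAs, and deeper sequencing won't expose that. This rests on one construct, so check yours. Cross in Cre, cross it back out, and confirm by PCR that only the marker was lost. Compare staining and small RNAs across matched parental, marked and excised females. For corroboration, raise the native satellite's RNAs. Kipferl loss offers partial support, provided replicated sequencing confirms the increase in your own genotype and tissue.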